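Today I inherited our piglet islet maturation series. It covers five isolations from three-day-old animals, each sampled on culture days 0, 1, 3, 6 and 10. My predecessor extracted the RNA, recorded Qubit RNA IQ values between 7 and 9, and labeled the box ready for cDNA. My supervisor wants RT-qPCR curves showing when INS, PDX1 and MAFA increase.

I should check these samples by electrophoresis before making any cDNA, and treat days 0 and 1 as degraded unless they prove otherwise. That early, I expect an RNA integrity number (RIN) of only 2 or 3, although individual tubes may be better. The probable source is RNase from acinar cells, which are mostly gone by day 3. Improving RNA could therefore draw the very curves my supervisor expects. IQ cannot rule this out, because it can look fine in ruined RNA that amplifies poorly.

My order of work will be as follows.

1. I will retrieve the notes on acinar contamination for each harvest.
2. I will put all 25 samples on the TapeStation. My fallback is a denaturing gel, where I want distinct 28S and 18S bands and no smearing.
3. I will grade RIN from 7 upward as good, 5 to 7 as borderline and under 5 as poor. The days I compare must also resemble each other in integrity.
4. I will pair IQ with RIN and reference-gene Ct from the best tubes through to the worst. The case against IQ rests on little data, and the worst tubes will show whether it detects damage here.
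5. I will graph raw reference Ct against RIN, using equal RNA input, to check my threshold. For fractional efficiency E, a shift of d cycles represents a (1 + E)^d-fold loss, so three cycles at perfect efficiency means eightfold less template. My targets may decay differently from the reference, so I cannot count on normalization.
6. I will remove or recollect failed samples. If both early harvests fail, day 3 becomes the baseline, assuming it passes. Should my supervisor need the earlier points, they will get short amplicons and an exploratory label.

The figure will include RIN for each day and a list of exclusions. For now, I am relabeling the box "integrity unconfirmed."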